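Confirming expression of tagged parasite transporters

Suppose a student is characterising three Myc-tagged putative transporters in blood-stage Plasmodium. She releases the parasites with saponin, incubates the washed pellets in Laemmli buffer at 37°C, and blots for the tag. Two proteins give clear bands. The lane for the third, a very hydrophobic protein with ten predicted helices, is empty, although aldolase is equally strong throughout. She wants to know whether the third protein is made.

Such a blot arises either when a protein is too scarce to detect or when it is lost during the procedure. Even 37°C, the customary substitute for boiling, can abolish a very hydrophobic protein's band, probably through aggregation. Aldolase and the other transporters cannot exclude this, since each protein responds differently.

Expression therefore remains unconfirmed until she tests room temperature, a condition that belongs on any first blot of this kind. Because aggregates may not redissolve, she needs a fresh pellet. She digests it with DNase I to reduce viscosity, then adds one volume of room-temperature 2× Laemmli buffer to reach 2% SDS and 5% β-mercaptoethanol. Half stays on the bench and half goes to 37°C, each for about 45 minutes. She loads equal amounts alongside identically prepared untagged parasites, includes a long exposure, and selects the treatment giving the clearest specific signal.

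How often this recovers a band is unknown, as the supporting evidence is slight. If both lanes are empty, immunofluorescence, alternative extraction or transfer conditions, and examination of the construct and transcript come next.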